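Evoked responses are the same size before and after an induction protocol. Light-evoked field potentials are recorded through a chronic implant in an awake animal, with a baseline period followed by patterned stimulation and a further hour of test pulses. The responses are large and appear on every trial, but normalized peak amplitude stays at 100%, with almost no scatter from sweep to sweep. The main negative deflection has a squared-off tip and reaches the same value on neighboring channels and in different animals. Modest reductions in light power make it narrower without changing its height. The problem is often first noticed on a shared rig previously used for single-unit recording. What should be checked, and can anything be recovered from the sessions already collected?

The signal is almost certainly clipping, probably because the gain is still set for single units. Check whether the raw plateaus sit at the amplifier or digitizer limit. Lower the gain until the largest response fills less than half the range, and confirm that filters suit field potentials (about 1 Hz to 1 kHz). Then repeat the input-output curve and test at 40 to 50% of maximum.

The true peaks are lost unless you saved a parallel, lower-gain stream. You may still recover the initial slope from unclipped samples, using a fixed window after the light artifact and fiber volley. Unclipped channels or weaker pulses recorded before and after induction are also usable. Width is only a rough indicator.

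The flat 100% tells you nothing about whether plasticity occurred.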